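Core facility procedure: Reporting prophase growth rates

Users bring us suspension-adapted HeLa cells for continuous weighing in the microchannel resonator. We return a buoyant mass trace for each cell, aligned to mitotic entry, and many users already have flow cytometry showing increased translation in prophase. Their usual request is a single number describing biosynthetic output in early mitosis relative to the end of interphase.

1. Repeat the weighing with swelling inhibited, alongside vehicle. Start with 10 µM EIPA, present from one to four hours before mitosis onward. Solutes taken up during mitotic swelling can steepen the trace, even in cells whose translation really rises.
2. Confirm that EIPA leaves translation unchanged, using ten-minute O-propargyl-puromycin pulses and normalising prophase to G2 within each sample. Otherwise, a flatter trace might simply reflect less protein synthesis.
3. Verify suppressed swelling by volume or density, preserved G2 growth, and entry timing that does not depend on swelling. These checks matter because the control is not widely tested and EIPA has other effects.
4. Calculate slope divided by mean mass for the first 15 minutes of mitosis and the final 30 of G2. Take each cell's mitotic-to-G2 ratio so that it serves as its own baseline.
5. Report the mean inhibited ratio as the proxy for net biosynthesis, and vehicle minus inhibited as swelling-associated. List translation separately. If translation fell, state that the contributions could not be separated.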